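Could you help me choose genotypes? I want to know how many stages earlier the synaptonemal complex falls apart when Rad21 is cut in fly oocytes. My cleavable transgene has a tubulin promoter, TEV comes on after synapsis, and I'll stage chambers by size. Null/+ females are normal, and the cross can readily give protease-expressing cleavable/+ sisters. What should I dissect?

Start by asking which candidate controls are themselves partly treated. If a baseline generates some of the outcome, subtracting it removes real effect. People measuring particle capture by bacteria meet this when their "blank" particles stick unaided, probably through surface sugars, and capture comes out too low.

Your cleavable/+ sisters could do likewise. Unlike null/+ females, they install vulnerable Rad21 and then have it cut away. The complex can fail early despite the wild-type allele, possibly because each attachment requires several intact cohesins. Measured from them, your shift might be only half its true size.

So dissect four groups: cleavable-only and cleavable/+ females, each with and without protease. Keeping the TEV transgene heterozygous in the parent provides the protease-free siblings, which are your negative controls. Count induced cleavable/+ females as a partial loss. Findings vary among labs, so see whether yours run ahead of their uninduced counterparts, scoring about 30 ovarioles per group.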